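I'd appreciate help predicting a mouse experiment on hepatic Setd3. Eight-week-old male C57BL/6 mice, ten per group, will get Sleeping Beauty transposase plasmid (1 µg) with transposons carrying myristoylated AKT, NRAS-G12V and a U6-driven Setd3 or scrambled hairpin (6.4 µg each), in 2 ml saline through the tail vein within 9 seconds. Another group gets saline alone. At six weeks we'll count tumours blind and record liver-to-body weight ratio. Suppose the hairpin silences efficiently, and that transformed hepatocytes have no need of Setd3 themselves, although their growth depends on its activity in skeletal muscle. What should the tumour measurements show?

The obvious expectation is that Setd3 knockdown makes no difference, since the hairpin goes to hepatocytes that don't need the protein.

That would change if plasmid in the circulation also silenced Setd3 across much of the skeletal muscle, removing the support the tumours depend on. However, 2 ml in 9 seconds is a hydrodynamic injection. The bolus overloads the right heart, backs up into the hepatic veins and transiently permeabilises hepatocytes. Expression in other organs is typically orders of magnitude lower, and naked DNA left in the blood is rapidly degraded. The U6 promoter would work in muscle, but far too few fibres will receive it to reduce that tissue's Setd3 activity appreciably.

The obvious expectation therefore holds. At six weeks, the Setd3 and scrambled groups should have similar tumour counts and similarly raised liver-to-body weight ratios, while saline controls should be tumour-free, with a normal ratio of roughly 4 to 5%.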